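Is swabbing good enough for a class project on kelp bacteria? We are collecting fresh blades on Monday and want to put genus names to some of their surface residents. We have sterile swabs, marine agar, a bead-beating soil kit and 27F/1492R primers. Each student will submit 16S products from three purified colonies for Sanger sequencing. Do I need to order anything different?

Most people would swab the blade and use the kit on the shelf, and that is right for your project.

Swabbing causes trouble when DNA is extracted directly from the swab for community sequencing. Damaged kelp cells contribute chloroplast DNA, which general 16S primers amplify, and bead beating can worsen the carryover. That is when a detergent–enzyme wash, a slow clearing spin and a bacterial pellet are worth the effort. Your DNA will come from purified colonies. Chloroplasts do not grow on agar, and restreaking leaves kelp DNA and alginate behind, so proceed normally.

1. Keep the blades cool and process them on the collection day. Rinse with sterile seawater to remove loosely associated cells.
2. Rub a few square centimetres with a moistened swab, then vortex it in 1 mL of sterile seawater.
3. Make tenfold dilutions down to 1:10,000 and spread 100 µL of each, including the original suspension, on marine agar. Plate an unused swab as a control.
4. Incubate at about 20 °C for three to seven days.
5. Pick different-looking colonies and restreak each at least twice, until growth is uniform. Follow your local rules for handling unidentified isolates.
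6. Extract a small loopful with your soil kit. The beads are useful here because they open tough bacterial walls.
7. Amplify with 27F/1492R alongside a no-template control, and look for a single band near 1,500 base pairs.
8. Clean the products and sequence from both ends. Trim poor bases, assemble the reads and search a curated 16S database. If a trace is mixed throughout, restreak that isolate.

This will usually support a genus name. Have students describe their findings as bacteria cultured from kelp, since growth on one medium does not reveal the composition of the whole community.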